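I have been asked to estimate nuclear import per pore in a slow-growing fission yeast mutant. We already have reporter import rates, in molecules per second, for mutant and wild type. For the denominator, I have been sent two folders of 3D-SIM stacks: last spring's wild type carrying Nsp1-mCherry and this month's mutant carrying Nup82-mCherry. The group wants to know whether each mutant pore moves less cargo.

My denominators aren't comparable. Different tagged nucleoporins give reproducibly different counts, even equally bright partners, and that offset would masquerade as altered transport.

I need Nsp1-mCherry in both genotypes, imaged together at the same cell cycle stage. Within each independent experiment, I'll divide mutant counts by the wild-type mean. Relative import per pore is then the mutant-to-control import ratio divided by that count ratio.

If we prefer Nup82, it needs its own replicated wild-type baseline, with Nsp1 alongside. Evidence on these offsets is too limited for me to borrow a conversion factor.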